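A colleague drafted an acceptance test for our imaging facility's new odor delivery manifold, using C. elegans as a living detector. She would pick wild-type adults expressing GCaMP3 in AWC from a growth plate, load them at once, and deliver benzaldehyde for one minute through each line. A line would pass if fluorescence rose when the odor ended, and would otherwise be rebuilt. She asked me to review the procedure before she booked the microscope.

In wild-type adults fresh from food, AWC can show essentially no calcium rise after a one-minute odor pulse. This test could therefore condemn a perfectly good manifold. I recommended these revisions.

1. Expect a mean near zero from the procedure as drafted. Lowering the pass mark will not rescue it, because there may be no detectable peak at all.

2. Move the test animals to a food-free plate beforehand. Log the time from leaving food to stimulation, including time in the chip, and keep it equal for every line.

3. Find that time on a rig known to work. Try 0, 15, 30, 60 and 120 minutes with different worms at each, and adopt the shortest that gives reliable responses. Laboratories differ on how much feeding matters, so use the zero-minute group to check the effect here.

4. Include recordings without odor. Prolonged starvation can increase spontaneous transients, which could be credited to a faulty line. Timings for that activity come from larvae and do not tell us when adults begin responding to odor.

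5. Image at least ten worms per condition. Calculate ΔF/F₀ = (F − F₀)/F₀, where F₀ is the mean fluorescence in a fixed baseline window. Plot each peak after removal beside the mean, and compare with buffer-only switches, since even noise has a positive maximum.

6. Before blaming the hardware for flat traces, run starved wild-type adults in the same session. A response from them clears both the indicator and the delivery. Stronger odor is unlikely to make fed worms respond.

7. If users bring other genotypes, test each both fed and starved. Worms lacking CMK-1 can respond in either state, which could be mistaken for greater sensitivity.

Any version of the test using longer pulses, another neuron or a more sensitive indicator needs its own comparison of fed and starved animals.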